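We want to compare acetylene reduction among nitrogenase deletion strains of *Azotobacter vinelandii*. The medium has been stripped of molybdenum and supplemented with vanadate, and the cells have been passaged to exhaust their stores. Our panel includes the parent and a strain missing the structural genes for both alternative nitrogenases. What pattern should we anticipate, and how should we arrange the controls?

Treat the double mutant as an active strain. Although it looks like a natural negative control, it can equal the parent in ethylene output and in ethane fraction, at about 0.6%. It builds up NifDK, which may incorporate the vanadium cofactor, so ethane cannot identify the responsible protein.

Calibrate for parental output, use cell-free blanks as negatives, and add ΔnifDK and Mo-replete cultures. Verify the deletions, blot for NifDK and Vnf proteins, and measure residual Mo. The evidence is sparse, and confirming the cofactor would take vanadium-free cultures and analysis of purified NifDK.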